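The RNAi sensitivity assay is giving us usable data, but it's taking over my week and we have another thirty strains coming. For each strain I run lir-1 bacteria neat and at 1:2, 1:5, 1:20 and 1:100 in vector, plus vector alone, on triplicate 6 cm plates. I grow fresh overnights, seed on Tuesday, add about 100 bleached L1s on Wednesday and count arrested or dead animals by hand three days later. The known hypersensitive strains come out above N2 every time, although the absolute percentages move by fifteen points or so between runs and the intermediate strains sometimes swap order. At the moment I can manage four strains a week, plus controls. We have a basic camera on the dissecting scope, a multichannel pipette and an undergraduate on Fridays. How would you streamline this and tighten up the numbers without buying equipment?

I'd cut to three doses, move to 12-well agar plates and score from photographs. Your noise appears to be mostly between runs, so repeating across weeks will buy more than triplicates within one.

- Pick the three dilutions in your existing data that best separate N2 from the hypersensitive strains. Run those plus vector in duplicate wells, making one plate per strain instead of eighteen. If most of the response disappears between neat and 1:2, pilot 100%, 75% and 50% lir-1 instead. A clone that works poorly in N2 may only just cross the threshold for arrest even in sensitive strains, so one twofold step can skip the useful range.
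- Grow one lir-1 culture and one vector culture, match their ODs, concentrate about fivefold and make each mixture once. Seed about 50 µl per well, induce overnight and refrigerate enough plates for two weeks. Keep IPTG, plate age and incubation temperature constant.
- Add 30 to 40 L1s per well from a suspension with 0.01% Triton X-100, which stops them sticking to tips. Keep the time since bleaching consistent.
- Bleach on Monday and plate on Tuesday, so day three falls on your undergraduate's Friday. Have them photograph coded wells at fixed magnification.
- Score one thing, the fraction reaching a fixed size cutoff in Fiji. Count L1s just after plating, since dead larvae disappear, and normalize to each strain's vector wells. Slow growers may need their own cutoff.
- Include N2, one hypersensitive strain and one intermediate in every run. Average across the three doses and express each strain relative to that run's N2 and hypersensitive control, using the intermediate to check the correction.

At ten to twelve strains a week, you can test all thirty twice in five or six weeks. Reshuffle the groups for the second pass and reserve a third for close calls that matter. Intermediates that still swap places should be reported as one tier.

First run the three controls in both formats once. If the wells starve or image poorly, keep your 6 cm plates and use one per dose, which still cuts eighteen to four.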